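**Handout: references that respond**

A barely changed ratio might suggest that destroying a protein hardly increases the display of its fragments on a cell. But the denominator, the total of the surface molecule carrying them, can also grow, probably because extra fragments let more carriers reach the surface. Dividing then conceals part of the increase.

In general, a reference that responds to the experimental variable writes its own response into the result.

**Exercise**

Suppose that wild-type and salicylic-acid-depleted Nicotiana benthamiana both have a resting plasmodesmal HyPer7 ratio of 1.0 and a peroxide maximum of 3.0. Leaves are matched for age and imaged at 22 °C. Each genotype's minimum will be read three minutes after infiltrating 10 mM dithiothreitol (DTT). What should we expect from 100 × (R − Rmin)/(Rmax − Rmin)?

**Solution**

The resting ratio corresponds to the fragment signal, and the DTT reading to the carrier total, since genotype may alter it. A higher minimum lowers the index. For illustration, a wild-type minimum of 0.6 gives 17%, while a minimum of 1.4 in the other line gives −25%. Identical resting ratios would appear to show that hormone depletion makes plasmodesmata more reduced.

Expect an error in that direction. Although no analogy could tell you so, DTT can oxidise HyPer7 in salicylic-acid-depleted leaves, probably because reductive stress triggers peroxide production. A normal resting ratio gives no warning.

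Include a mock infiltration for each genotype, and reject any DTT reading that fails to fall below it, however steady. Replace it with a floor from plasmodesmata-targeted ascorbate peroxidase alone, verified against leaves lacking the enzyme. Alternatively, since these maxima match, apply the wild-type endpoints to both lines and report both as 17% on a wild-type-referenced scale.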